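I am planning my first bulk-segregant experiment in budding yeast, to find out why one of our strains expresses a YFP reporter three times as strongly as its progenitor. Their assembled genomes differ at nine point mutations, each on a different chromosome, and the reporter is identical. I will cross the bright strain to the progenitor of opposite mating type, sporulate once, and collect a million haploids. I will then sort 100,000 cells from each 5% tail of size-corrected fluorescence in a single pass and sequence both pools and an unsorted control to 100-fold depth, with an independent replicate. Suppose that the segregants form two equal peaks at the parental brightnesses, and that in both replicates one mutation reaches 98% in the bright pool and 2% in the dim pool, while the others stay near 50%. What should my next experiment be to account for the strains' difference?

Your two equal peaks already tell you a good deal. A single locus segregating in haploids gives half of the offspring each parent's brightness. If two unlinked mutations were both required, you would expect only a quarter to be bright, and if several contributed substantially, you would expect intermediate classes. The sequencing agrees, with one mutation following brightness almost perfectly.

Could sorting only the tails have hidden another contributor? You leave out 90% of the cells, but a modifier that nudged brightness within either peak should be enriched at the extremes, and the other eight mutations stay near 50%. At 100-fold depth, sampling error is about five percentage points, so tiny effects could escape you, but hardly a meaningful share of a threefold difference. Unequal germination or growth would show in the unsorted control, and would not push an allele in opposite directions in the two pools. You have also corrected for cell size.

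The 2% of reads carrying the unexpected allele do not worry me either. That is about two reads per pool, and a single sorting pass ordinarily lets through a few wrong cells. Sorting again might tidy the number, but with an independent replicate already agreeing, it would leave you with the same candidate.

What the cross cannot do is separate that mutation from the DNA inherited alongside it. The other eight are on different chromosomes, and the assemblies show no neighboring difference, so the main alternative is a linked change that the assemblies missed. I think that unlikely, and editing the base tests it more directly than further mapping would.

So make the reciprocal allele swap next. Put the mutation into the progenitor, restore the original base in the bright strain, and measure a few independent, sequence-verified clones of each beside both parents. I strongly expect the first edit to triple fluorescence and the second to bring it back to baseline, which would account for the difference between your strains.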